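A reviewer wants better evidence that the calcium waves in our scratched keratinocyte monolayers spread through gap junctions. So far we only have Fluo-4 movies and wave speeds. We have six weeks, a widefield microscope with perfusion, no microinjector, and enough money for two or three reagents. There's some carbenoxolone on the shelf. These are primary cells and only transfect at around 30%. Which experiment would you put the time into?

I'd put the time into repeating the scratch assay with gap junction blockade and ATP removal side by side. Wounded keratinocytes release ATP, which drives calcium waves through P2Y receptors, so that is the alternative you need to exclude, and it may well explain much of your wave.

Buy apyrase, a second junction blocker such as meclofenamate, and Lucifer yellow. Compare vehicle, carbenoxolone (50 to 100 µM for 15 to 30 minutes), apyrase (10 to 20 U/mL) and both together, then confirm with meclofenamate at 50 to 100 µM. Carbenoxolone alone won't settle it, because it also blocks ATP release through pannexins and hemichannels. Measure propagation distance and the fraction of cells responding in each row, using several coverslips from each of at least three donors. Check that the blockers spare the response to 10 µM ATP, and that apyrase abolishes it when premixed.

Start this week by scratching under brisk perfusion, with flow perpendicular to the scratch. It costs nothing and gives you an early answer, since an extracellular messenger is swept downstream while junctional spread should be similar on both sides. A wave that travels upstream, survives apyrase and shrinks with both blockers makes a strong case.

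Use the Lucifer yellow for scrape loading, at 0.5 to 1 mg/mL for a few minutes before rinsing, to show that the cells are coupled and that your blocker doses uncouple them. Keep confluence and medium calcium the same as in your original movies, because differentiation changes connexin expression.

I'd skip plasmid knockdown, since at 30% transfection the wave can travel around the affected cells. If the reviewer insists on genetic evidence, try Cx43 siRNA, which often enters far more cells than plasmids do, and verify the knockdown.

Look through your existing movies too, as a wave crossing a cell-free gap shows extracellular signaling. If the wave follows flow and disappears with apyrase, revise the claim to ATP-mediated spread.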